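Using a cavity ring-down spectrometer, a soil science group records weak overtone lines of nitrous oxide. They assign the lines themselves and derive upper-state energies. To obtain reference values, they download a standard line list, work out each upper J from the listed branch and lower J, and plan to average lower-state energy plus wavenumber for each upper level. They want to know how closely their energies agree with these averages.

**What should precede averaging?**

Pair database lines with their parent list by lower-state assignment, wavenumber and intensity, ignoring upper labels. Where labels disagree, adopt the branch and parity of the allowed, trusted level matching E″ + ν.

**Why, if the positions are accurate?**

Accurate lines can carry wrong P/Q/R letters, which place them under the wrong upper J. When many do, averages mix different states, and even medians can fail.

**Must this list be affected?**

No. Evidence for the fault is narrow, so count the disagreements, and group directly if they are negligible.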